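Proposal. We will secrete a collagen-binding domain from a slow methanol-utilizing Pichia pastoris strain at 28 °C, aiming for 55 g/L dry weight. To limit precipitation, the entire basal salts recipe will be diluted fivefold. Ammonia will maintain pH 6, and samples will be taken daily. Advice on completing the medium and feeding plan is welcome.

Review. The proposal asks a leaner medium to support a dense culture. Ample fuel can then conceal a missing nutrient, making a competent organism look feeble. The skin yeast Malassezia can likewise seem poor at making pigment on a plain agar, possibly for want of sulfur.

Here I would look at nitrogen. Less phosphoric acid takes less ammonia to neutralize, leaving a reserve worth only about 12 g/L of dry cells, which pH control need not maintain. Product can vanish through abrupt proteolysis in this medium, although starvation is an unproven explanation. An empty harvest would be misread as poor expression.

Daily sampling could miss the entire collapse, and degraded protein is unrecoverable. Please specify about 5 g/L ammonium chloride in the initial batch, added before the pH is adjusted with ammonia.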